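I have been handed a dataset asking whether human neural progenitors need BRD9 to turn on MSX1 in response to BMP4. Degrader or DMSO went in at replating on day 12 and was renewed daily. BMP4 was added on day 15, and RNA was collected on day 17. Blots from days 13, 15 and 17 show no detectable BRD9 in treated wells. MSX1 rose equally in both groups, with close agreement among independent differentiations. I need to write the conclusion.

Before accepting a negative degrader result, I want to know what the cells contained when the signal arrived. If compound and cue go in together, leftover protein or chromatin that has yet to change could carry cells through an early decision. That design would need repeating with depletion ahead of the cue.

Here the compound went in at replating, but the cue I am asking about is BMP4, three days later. BRD9 was already undetectable on day 13 and remained so at stimulation and harvest. The cells therefore met BMP4 after at least two days of depletion, and I have no reason to add an earlier dosing arm.

I will do the ordinary analysis. I will normalize MSX1 to stable reference genes, calculate the degrader-minus-vehicle difference in ΔCt within each differentiation, and report the mean with its confidence interval. Provided that interval excludes a meaningful change, my conclusion is that BRD9 depletion does not appreciably affect MSX1 induction by BMP4 in these progenitors under these conditions.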